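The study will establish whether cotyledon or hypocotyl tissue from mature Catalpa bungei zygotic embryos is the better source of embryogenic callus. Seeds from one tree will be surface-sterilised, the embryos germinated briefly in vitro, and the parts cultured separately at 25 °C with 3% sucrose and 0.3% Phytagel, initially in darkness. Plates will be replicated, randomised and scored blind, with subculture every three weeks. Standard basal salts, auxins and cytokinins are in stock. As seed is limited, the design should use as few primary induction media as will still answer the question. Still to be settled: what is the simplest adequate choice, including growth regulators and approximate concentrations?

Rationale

The comparison is informative only if at least one tissue produces embryogenic callus. The most economical design would use a single conventional medium, such as MS with 2,4-D and a little benzyladenine (BA), so the question is whether every likely outcome on that medium could be interpreted.

Basal salts are unlikely to decide this. MS generally supports callus from young woody seedling tissue, and a second formulation would consume seed while probably changing growth more than developmental fate. Genotype also needs no extra treatment. Seeds from one tree can differ, but each embryo supplies both tissues, allowing a paired comparison whose conclusion applies to that family.

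The growth regulators are harder to dismiss. Although 2,4-D readily induces proliferation, mature tissues of woody species often respond with watery or browning callus that never becomes embryogenic, and some respond better to a cytokinin-rich medium with a weak auxin. If both tissues scored zero on 2,4-D, an unsuitable medium would be indistinguishable from two incompetent explants. Replication and blind scoring could not separate those explanations, and the seed would be gone. A second 2,4-D dose would share much of that risk, whereas a contrasting hormone balance gives a more independent chance of success and shows whether the ranking depends on the medium.

Scoring matters for a related reason, since nodular callus can form shoots or roots without ever producing embryos. Callus will therefore count as embryogenic only if samples yield bipolar embryos after transfer to regulator-free medium, which costs no further seed.

The study will use two primary induction media on MS salts, one containing about 1 mg/L 2,4-D with 0.2 mg/L BA, and the other about 2 mg/L BA with 0.2 mg/L NAA. Each embryo's cotyledons and hypocotyl segments will be divided between them, and responses followed through at least three subcultures. Confidence in the exact concentrations is only moderate, but two contrasting media are considerably more likely than one to deliver an answer.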